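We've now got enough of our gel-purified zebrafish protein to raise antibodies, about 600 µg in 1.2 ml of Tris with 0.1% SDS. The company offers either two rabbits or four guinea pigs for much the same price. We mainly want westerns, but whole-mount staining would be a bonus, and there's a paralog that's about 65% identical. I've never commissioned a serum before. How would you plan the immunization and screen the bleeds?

I'd take the two rabbits, because you'll get enough serum to affinity purify and deplete paralog reactivity. Guinea pigs are better if you need to co-stain with existing rabbit antibodies.

Request preimmune sera from several candidates and pick the cleanest on zebrafish westerns and embryos. Prime each with 100 µg, then boost with 50 µg at about weeks 3, 6 and 9, bleeding 10 to 14 days after boosts. That leaves 100 µg for screening. Your SDS level is usually acceptable, but tell the company.

Screen each rabbit separately alongside its preimmune serum:

- Start westerns at 1:500 to 1:5,000, using antigen and fish lysate. Deyolk embryos first.
- Test tagged target and paralog expressed separately, since cross-reaction is quite plausible at 65% identity. Loss of the band in a mutant or knockdown is your best evidence of specificity.
- Try whole mounts at 1:100 to 1:1,000, comparing with the in situ pattern. Antibodies against denatured protein may need retrieval, such as 150 mM Tris, pH 9, at 70 °C for 15 minutes.

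If the serum cross-reacts, absorb it against immobilized paralog, then affinity purify on target blotted to nitrocellulose, which will need more antigen. If that fails, use a divergent peptide. Ask the company to hold the terminal bleed until you've screened, so you can add a boost.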